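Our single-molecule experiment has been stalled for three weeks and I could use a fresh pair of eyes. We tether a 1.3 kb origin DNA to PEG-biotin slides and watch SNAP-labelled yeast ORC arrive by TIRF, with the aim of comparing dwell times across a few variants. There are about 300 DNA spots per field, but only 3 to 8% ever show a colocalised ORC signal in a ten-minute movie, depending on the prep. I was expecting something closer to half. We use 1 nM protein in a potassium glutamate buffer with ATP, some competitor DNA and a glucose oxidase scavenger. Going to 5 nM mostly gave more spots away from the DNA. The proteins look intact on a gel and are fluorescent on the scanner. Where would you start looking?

I'd first omit the competitor, which can easily soak up 1 nM ORC. Using wild type, work through these:

1. If colocalisation jumps without competitor, titrate it back until binding is origin-specific.
2. Much of your ORC may be dark or inactive, which a scan won't reveal. Measure dye per complex by absorbance and test ATP-dependent binding in bulk. Relabel or repurify if either is poor.
3. ORC may be sticking to surfaces, as the 5 nM result suggests. Add 0.5 mg/ml BSA and use fresh slides.
4. Glucose oxidase acidifies the buffer. Check the pH after ten minutes, and switch to PCA/PCD if it falls.
5. You may be missing events. Check channel registration with beads, then try 100 ms frames for brief visits and lower power for bleaching.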